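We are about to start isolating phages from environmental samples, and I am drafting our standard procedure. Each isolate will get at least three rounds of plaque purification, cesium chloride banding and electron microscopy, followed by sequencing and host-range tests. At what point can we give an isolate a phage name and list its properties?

Name it after counting its genomes. A stock can pass your purification and microscopy while holding two dissimilar genomes. Only one cyanophage stock is known to do so, but the frequency is unknown, so check every isolate. Sequence nuclease-treated, purified particles from the working stock, assemble all clean reads de novo, inspect each viral contig and map the reads back. Follow up multiple genomes with specific PCR on single-plaque lysates and uninfected host. List properties under the stock until a single genome explains the viral reads with no consistently mixed bases.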